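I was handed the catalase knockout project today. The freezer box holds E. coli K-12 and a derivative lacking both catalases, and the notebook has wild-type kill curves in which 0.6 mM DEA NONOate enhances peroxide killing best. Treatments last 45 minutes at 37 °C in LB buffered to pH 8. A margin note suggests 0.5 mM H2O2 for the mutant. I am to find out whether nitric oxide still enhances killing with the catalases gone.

My first instinct is to change only the peroxide, but why did 0.6 mM win? It inhibits catalase almost completely, and my strain has none. Respiration stops at roughly a twentieth of that dose, so the Fenton damage this promotes should already be at its ceiling. More NO would mostly buy me protection. Iron binding might explain that protection, though it hasn't been proved. Either way, copying the dose would probably give me a false negative.

So I'll lower the donor too, beginning with 0.06 mM against 0.5 mM H2O2. Then I'll fill in donor at 0, 0.06, 0.15 and 0.6 mM against peroxide at 0, 0.25, 0.5 and 0.75 mM. Our flasks may lose NO, so I should confirm that the low dose stops oxygen uptake.

From the surviving fractions I'll calculate I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. A dip below zero means sensitization, even if the curve climbs back at 0.6 mM. I'll call the result negative only if no pair shows sensitization.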